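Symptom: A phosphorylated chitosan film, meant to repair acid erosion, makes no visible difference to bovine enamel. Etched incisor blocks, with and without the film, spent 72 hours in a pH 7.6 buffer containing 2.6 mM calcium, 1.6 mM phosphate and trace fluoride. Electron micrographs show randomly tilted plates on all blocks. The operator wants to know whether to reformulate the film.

Likely cause: This buffer is strongly supersaturated. Mineral probably forms spontaneously and piles up on any surface, masking even an effective film. Trace fluoride does not guarantee alignment.

Remedy: Keep the formulation for now. Incubate freshly etched blocks, with and without film, in artificial saliva at 37 °C, renewing it daily. Section them at about three and six days. A working film gives aligned crystals continuous with the enamel, while bare blocks gain little. These conditions rest on limited evidence, so incubate longer if only filmed blocks show a thin ordered layer.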